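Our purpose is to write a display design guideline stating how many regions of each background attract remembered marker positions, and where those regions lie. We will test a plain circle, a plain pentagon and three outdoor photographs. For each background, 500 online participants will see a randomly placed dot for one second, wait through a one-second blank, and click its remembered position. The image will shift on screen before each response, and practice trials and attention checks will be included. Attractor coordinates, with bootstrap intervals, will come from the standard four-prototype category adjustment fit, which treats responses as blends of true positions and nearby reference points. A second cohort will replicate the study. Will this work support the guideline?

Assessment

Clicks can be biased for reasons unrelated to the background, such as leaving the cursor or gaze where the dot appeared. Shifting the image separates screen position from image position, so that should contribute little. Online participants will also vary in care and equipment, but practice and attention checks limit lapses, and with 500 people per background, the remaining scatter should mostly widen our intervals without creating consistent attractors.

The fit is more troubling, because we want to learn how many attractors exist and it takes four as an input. The familiar picture of one prototype per quadrant cannot justify that input, even for the circle, since a good coarse fit could conceal several peaks within each quadrant. For the pentagon and photographs, four is more arbitrary still. Assigning one per corner would merely substitute another guess. Wherever the true number is larger, the model must omit regions or merge them, perhaps placing a prototype between real attractors.

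Our checks would not expose this, because the bootstrap and second cohort could both reproduce the same compromise precisely. Nor would 500 isolated, noisy errors give much detail to a more flexible fit. We can strengthen the evidence by making one person's click the next person's stimulus, allowing systematic drift to build up.

We cannot base the guideline on the planned fit, and I have little doubt about that. Instead, we should follow roughly 500 randomly started chains per background until their distribution stabilizes, allowing about 20 rounds initially. We should publish the density peaks that recur in the second cohort across smoothing widths, specifying the one-second exposure.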